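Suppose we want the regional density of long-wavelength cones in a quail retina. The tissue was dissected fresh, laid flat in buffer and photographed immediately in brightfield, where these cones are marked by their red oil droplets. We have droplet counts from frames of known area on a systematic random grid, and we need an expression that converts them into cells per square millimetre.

A frame of area A at true density D contains DA cones on average. If a fraction s survives processing and a fraction p of those is marked, the expected count is n = DAsp. Thus n/A estimates Dsp.

Wholemount hybridization can apparently reduce s unevenly, which would call for counting an unhybridized retina. This tissue was photographed fresh, and each target cone carries its own marker, so s and p are both effectively one. Therefore D = n/A. Divide each droplet count by frame area in mm² and map the results directly.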